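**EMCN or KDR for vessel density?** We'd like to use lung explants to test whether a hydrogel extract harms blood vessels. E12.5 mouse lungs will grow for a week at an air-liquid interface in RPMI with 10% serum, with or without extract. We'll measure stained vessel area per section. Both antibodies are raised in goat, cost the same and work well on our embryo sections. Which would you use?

**Best answer:** People often worry about background from anti-mouse secondaries on mouse tissue, but goat primaries avoid that.

What matters is that both reagents were proved on one kind of specimen and will be used on another. Two labels for the same cells can agree in the body and part company in culture, because each reports its own protein. If yours no longer follows the vessels, you could mistake altered expression for toxicity, or miss real damage against a poor baseline.

Choose EMCN. That can't be deduced from first principles, and it rests on limited qualitative evidence, but in these cultures EMCN remains usable while KDR is unreliable even in controls. The reason is unknown. Confirm that EMCN labels vessels reproducibly in independent untreated day-seven explants, with uncultured lung stained alongside. And don't add surface damage as a second readout using WT1 or ALDH1A2. They fail here too, so a missing mesothelial outline wouldn't count against your hydrogel.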